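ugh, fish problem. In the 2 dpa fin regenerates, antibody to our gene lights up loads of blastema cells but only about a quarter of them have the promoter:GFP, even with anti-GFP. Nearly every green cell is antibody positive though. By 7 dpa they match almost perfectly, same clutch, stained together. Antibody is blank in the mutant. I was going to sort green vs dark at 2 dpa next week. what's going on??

Your reporter is most likely running behind the gene, so at 2 dpa dark doesn't mean negative. The blank mutant supports the antibody, anti-GFP rules out slow fluorophore maturation, and the 7 dpa match argues against general mosaic silencing.

- My best bet is lag, since a promoter reporter can trail the protein by days while a gene switches on. Sorting later may do, though the biology will differ.
- The construct could lack an injury-responsive enhancer used early, but contain the elements used during outgrowth. Fixing that takes a knock-in or BAC reporter.
- If the protein is secreted or long-lived, it may mark cells that aren't transcribing the gene, and GFP could be right.

Before sorting, run HCR or RNAscope for both transcripts at 2 dpa. Dark cells with both transcripts suggest lag, only the endogenous transcript suggests late or missing transgene activation, and neither suggests borrowed or leftover protein. Stain fins at 3, 4 and 5 dpa to find a usable day, aiming for over 90% agreement both ways and under 10% of dark cells antibody positive.

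I wouldn't treat next week's sort as expressing versus non-expressing. If half the cells are antibody positive, over 40% of your dark fraction will be too, diluting any differences. Green is a real but possibly unrepresentative subset of positives, and you could use the slot to qPCR both fractions for your gene. If you need the full comparison at 2 dpa, sort fixed cells on the antibody with the mutant setting the gate, using RNase inhibitors and piloting RNA quality first, or use single-cell RNA-seq.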